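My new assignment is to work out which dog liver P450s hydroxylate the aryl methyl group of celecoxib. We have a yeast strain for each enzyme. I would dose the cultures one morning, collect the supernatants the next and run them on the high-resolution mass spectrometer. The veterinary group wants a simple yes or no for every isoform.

Ordinarily I would search for parent plus 15.995 Da, but that alone could make an active isoform look dead. Yeast carrying grass CYP81s gives pinoxaden's acid after a day, with no alcohol detectable in the medium, probably through further oxidation. My product is also a primary alcohol, so the same might happen here. I will search at +15.995, +13.979 and +29.974 Da for alcohol, aldehyde and acid, at 3 and 24 hours, against empty-vector yeast. P450-dependent acid confirmed by fragmentation will earn a yes, and blank isoforms will get the same search in microsomes.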